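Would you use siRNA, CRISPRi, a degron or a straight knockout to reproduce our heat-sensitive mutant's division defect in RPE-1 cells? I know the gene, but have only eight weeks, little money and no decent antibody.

I'd use siRNA. It is cheap, works well in RPE-1 and lets you watch the first divisions after depletion, even if the gene is essential. This assumes your mutation causes a loss of function, which is likely if the allele is recessive or the wild-type gene rescues it.

Order three independent siRNAs and a non-targeting control. Reverse transfect each at 10 nM with RNAiMAX, keeping cells around 30% confluent so that they continue cycling. Without an antibody, measure knockdown by RT-qPCR at 48 hours, aiming for at least 80%. Score division at 48 and 72 hours, adding 96 hours in case the protein is stable. A KIF11 siRNA is a handy transfection control, since cells round up in mitosis within a day or two. Include both 37 °C and your restrictive temperature, with matched controls, because partial depletion may only show under heat. If the gene is needed only when warm, even complete loss can look normal at 37 °C.

Allow two weeks for ordering and optimisation, three for replicates and three for rescue with an siRNA-resistant, tagged cDNA. Start that construct immediately. The same defect with two siRNAs, plus rescue, is convincing without a blot. Adding a version carrying your mutation is especially informative, as it may rescue only at the lower temperature if the protein is heat-labile.

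CRISPRi is my fallback if the siRNAs disagree or deplete poorly, provided you can borrow RPE-1 cells already expressing dCas9-KRAB. A degron best mimics rapid heat inactivation, but tagging both alleles and validating clones would probably consume your eight weeks. Knockout clones may never grow if the gene is essential, although Cas9 RNP electroporation followed by scoring the pool after three to five days is a good quick alternative if residual protein is the problem. I'd try that pool early if your allele is a premature stop or frameshift, since your mutant may already be a null that only fails under heat. Recover it at the permissive temperature, then compare it there, at 37 °C and at the restrictive temperature, as the threshold may differ in RPE-1.

Bear in mind that RPE-1 cells have functional p53 and often arrest in G1 after a prolonged or faulty mitosis. A late fixed sample can therefore show very few abnormal divisions, so film from about 24 hours if you can, and count binucleate and micronucleated cells too.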